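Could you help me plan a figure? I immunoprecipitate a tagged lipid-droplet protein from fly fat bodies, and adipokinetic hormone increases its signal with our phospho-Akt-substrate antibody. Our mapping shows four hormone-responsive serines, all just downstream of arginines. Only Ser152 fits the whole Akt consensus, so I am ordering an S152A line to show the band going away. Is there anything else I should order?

Order the other three single mutants and a quadruple mutant too, because S152A will probably still give a band. This antibody can recognize PKA-type sites with no arginine at −5, which makes all four serines plausible contributors. Check your peptide coverage first in case further basic sites were missed.

Run every genotype with and without hormone, dividing the phospho-signal by the tag signal. The fraction retained is the mutant's treated-minus-untreated value divided by that difference in wild type. You cannot forecast it from the sequence.

If the quadruple mutant loses induction and still functions, you have implicated the set. Restoring the serines individually will show which ones the antibody sees. Evidence for this cross-recognition is narrow and qualitative, so those lanes are your check that it applies here.

A surviving S152A band would not mean that Ser152 goes unphosphorylated. Test that on endogenous protein with a site-specific antibody validated against S152A. Finally, leave the kinase unnamed until you have inhibitor or knockout evidence, with known substrates as controls.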